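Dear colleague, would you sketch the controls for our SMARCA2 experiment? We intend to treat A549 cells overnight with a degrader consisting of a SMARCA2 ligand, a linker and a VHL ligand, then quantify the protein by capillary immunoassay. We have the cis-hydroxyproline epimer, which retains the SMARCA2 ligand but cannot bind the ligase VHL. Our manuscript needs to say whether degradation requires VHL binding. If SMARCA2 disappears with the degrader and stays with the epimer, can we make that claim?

Yes, and the epimer is the right control.

Epimers can mislead when a compound recruits two ligases and you ask how much one contributes. AB3067, which uses VHL and CRBN, is such a case in HEK293 cells. Its epimer still degrades BRD4 through CRBN, more potently than the parent, and so conceals that losing VHL weakens the parent by tens of times.

Your molecule has just one ligase ligand. Once that is disabled, no second arm remains to carry on degrading and mask the loss. You are also asking only whether binding is required, which is what this control is designed to answer.

Plate the cells together and treat them with vehicle, the degrader or the epimer. Use the same concentration series, solvent level and exposure time for both compounds. Normalize SMARCA2 to your usual loading reference, express it relative to vehicle, and plot the two curves together from independent repeats.

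If the degrader removes SMARCA2 at concentrations where the epimer leaves it intact, write that degradation requires VHL binding and submit the figure.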